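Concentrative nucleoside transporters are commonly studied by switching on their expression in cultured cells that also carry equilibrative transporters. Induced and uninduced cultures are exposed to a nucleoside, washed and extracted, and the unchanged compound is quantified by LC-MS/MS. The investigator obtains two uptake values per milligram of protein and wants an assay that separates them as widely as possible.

Choose the equilibrative transport inhibitor separately for each substrate, using measured ratios. Stronger blockade does not guarantee a lower background. With unlabelled uridine, dipyridamole may about double the induced signal while raising the control about fourfold. Retention of the cells' own uridine, which the spectrometer also detects, is a plausible but untested cause.

Test both cultures without inhibitor, with 50 nM nitrobenzylthioinosine (NBMPR) against ENT1, and with 5 µM dipyridamole against ENT1 and ENT2. Pair every condition with substrate-free blanks, and suspect retention wherever an inhibitor raises them. Select the best induced/uninduced ratio without blank subtraction, which makes ratios erratic when blanks are substantial.

For uridine, NBMPR is a sensible starting point, and omitting inhibitor is nearly as good. For gemcitabine, which cells do not make, dipyridamole can be best. These expectations come from one cell system, so verify them locally.

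To quantify transport itself, work within the linear period and calculate clearance as (induced rate − uninduced rate)/substrate concentration.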